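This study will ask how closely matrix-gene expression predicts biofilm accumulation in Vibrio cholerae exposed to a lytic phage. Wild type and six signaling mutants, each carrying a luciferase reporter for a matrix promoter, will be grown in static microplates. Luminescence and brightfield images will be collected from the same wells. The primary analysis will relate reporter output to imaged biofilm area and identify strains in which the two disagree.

Image scoring will be validated before the readouts are compared. Some biofilm-defective V. cholerae mutants form aggregates, absent from wild type, in response to at least one phage. These do not require the matrix polysaccharide VPS. If segmented, they would add area that could be misread as matrix accumulating without matching transcription.

Phage-treated ∆vpsL wells will therefore define the objects to be excluded. These and wild-type wells will be imaged throughout the run, contrast-normalized locally, thresholded, and scored with and without an upper area limit. Masks will be inspected by eye. No limit will be used if the unfiltered null scores near zero relative to wild type. Otherwise, a single cutoff between null aggregates and wild-type biofilms will apply to every well. Matrix labeling will replace brightfield scoring if no cutoff separates them.

The cutoff will not be tuned to improve agreement with luminescence, because the reporter measures promoter activity and may truly differ from deposited matrix. The correlation will be calculated only after the infected null reads near zero with wild-type biofilm retained.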